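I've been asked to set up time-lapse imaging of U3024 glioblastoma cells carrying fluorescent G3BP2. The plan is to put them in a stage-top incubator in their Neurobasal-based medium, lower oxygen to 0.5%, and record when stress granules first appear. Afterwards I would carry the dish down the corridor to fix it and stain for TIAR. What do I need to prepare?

The medium matters most, because Neurobasal may block granules and leave me filming nothing. In flushed chambers below 1% oxygen, U3024 cells form them within an hour in pyruvate-free DMEM. That's my starting point for tagged cells on this stage, with a check that oxygen really falls that low. A blank movie in growth medium would need repeating in that DMEM anyway.

I'll switch both hypoxic and control dishes to serum-free, pyruvate-free DMEM an hour beforehand. Since reoxygenation can erase granules in 15–30 minutes, I'll fix the moment the incubator opens.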